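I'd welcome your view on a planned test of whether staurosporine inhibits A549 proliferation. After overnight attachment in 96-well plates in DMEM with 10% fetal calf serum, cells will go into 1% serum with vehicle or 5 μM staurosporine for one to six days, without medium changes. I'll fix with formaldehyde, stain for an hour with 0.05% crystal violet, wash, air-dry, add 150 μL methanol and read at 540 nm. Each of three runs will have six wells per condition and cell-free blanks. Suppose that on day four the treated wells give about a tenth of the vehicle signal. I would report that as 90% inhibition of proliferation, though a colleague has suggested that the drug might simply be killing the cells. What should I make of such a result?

I start with what crystal violet measures, which is the material still attached after washing. Dividing treated by vehicle signal isolates proliferation only if cell loss is negligible or similar in both. Here it is unlikely to cancel, because 5 μM staurosporine is a strong apoptotic dose, and days of exposure in low serum should kill many A549 cells. They will round up, shrink and wash away while the vehicle cells stay attached. Cell-free blanks cannot correct for that.

Could arrest alone give a tenth of the signal? The controls would have to grow tenfold, or about 3.3 doublings in four days, while the treated cells stayed unchanged. That is feasible in full serum, but in unchanged 1% serum my rough expectation is threefold to sixfold. Complete arrest would then leave about 17–33% of the vehicle signal, so 10% would mean less attached material than at the start. Smaller cells might explain some of that, but at this dose I expect death and detachment to dominate.

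I also notice that both readings include the cells originally plated. Even without death, the percentage reduction in signal would not equal the percentage inhibition of growth, and without a starting measurement I cannot convert one into the other.

I think your colleague is very probably right. I would report about 90% less adherent biomass than vehicle on day four, probably largely through cytotoxicity. Fix a plate when treatment begins, since a later fall below that baseline shows net loss, and check your day-one to day-six readings for a decline. Measure caspase activity or annexin V with a viability dye within the first day or two, including floating cells. To claim an effect on proliferation itself, titrate down into the low nanomolar range and measure EdU incorporation at doses that preserve viability.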